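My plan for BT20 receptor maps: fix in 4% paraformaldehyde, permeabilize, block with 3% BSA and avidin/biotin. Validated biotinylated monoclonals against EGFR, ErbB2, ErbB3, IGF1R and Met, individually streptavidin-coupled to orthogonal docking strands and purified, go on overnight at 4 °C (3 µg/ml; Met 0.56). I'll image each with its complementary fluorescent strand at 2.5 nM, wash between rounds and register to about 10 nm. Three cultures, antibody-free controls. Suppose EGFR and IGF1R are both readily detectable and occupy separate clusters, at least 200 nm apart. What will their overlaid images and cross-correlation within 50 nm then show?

For clusters 200 nm apart to appear within 50 nm of each other, I would need either a positional error of at least 150 nm or a label reporting the wrong receptor. Registration contributes about 10 nm, and each antibody-streptavidin assembly adds roughly 10 to 20 nm. Even allowing for localization error, I can't close that gap.

Could the identities get mixed up? An antibody or imager binding the wrong target would copy one receptor's clusters into the other's channel. But the monoclonals are validated, the docking sequences are orthogonal, and briefly binding imagers wash out readily. Antibody-free controls will reveal imagers sticking to the cells, although they don't test cross-hybridization. False clusters would require repeated binding at the same wrong sites, and occasional mismatched events should give only faint background.

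I also wonder about the conjugates sharing an overnight incubation, since they all use the same biotin linkage. However, they are assembled separately and purified, and biotin dissociates from streptavidin very slowly at 4 °C. Bridging between conjugates would need accessible, vacant streptavidin sites to survive strand loading and then capture another antibody at only about 20 nM. A little is possible, but nothing here suggests enough to mislabel a substantial share of clusters. Endogenous biotin is also blocked.

I therefore expect the overlay to show distinct EGFR and IGF1R clusters with essentially no overlap, and the cross-correlation to show no positive peak within 50 nm. With random placement normalized to 1, it should fall below 1 at those distances, approaching zero if background is low, because the stated separation excludes close pairs.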